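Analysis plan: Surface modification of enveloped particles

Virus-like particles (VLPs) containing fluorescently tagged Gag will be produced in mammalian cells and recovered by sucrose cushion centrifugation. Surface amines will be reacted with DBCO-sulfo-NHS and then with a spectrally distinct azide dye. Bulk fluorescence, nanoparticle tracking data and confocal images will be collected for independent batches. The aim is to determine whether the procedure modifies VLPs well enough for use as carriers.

Bulk fluorescence from such preparations is the sum of dye on VLPs and dye on the extracellular vesicles (EVs) that sediment with them. Their common cellular origin does not ensure similar labelling. An EV minority can produce an average of hundreds of dyes per particle while roughly nineteen in twenty VLPs appear negative. Evidence for this is limited to one HEK293 system, so we will test it in ours, starting from the hypothesis that EVs carry all the dye.

1. The EV fraction will be calculated as f = 1 − VLPs/total, using fluorescence tracking for VLPs and scattering for the total.
2. Mean dyes per particle, M, will be corrected against a DBCO-free control. The hypothesis predicts M/f dyes per EV.
3. Actual dyes per EV, E, will be measured on material from mock-transfected cultures. EV concentration, reaction conditions and culture history will match production, as history can alter uptake by a factor of about two.
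4. Dyes per VLP will be estimated as (M − fE)/(1 − f), with replicate errors propagated. An estimate indistinguishable from zero will mean that EVs suffice to explain the signal, provided that mock and co-produced EVs are comparable.
5. Imaged objects will be classified as Gag-only, dye-only or double-positive, with peaks separated by more than about 200 nm scored individually. The primary outcome will be double positives as a proportion of all Gag-positive objects. Dye brightness will also be compared between classes. Negatives may bear tens of dyes that single-molecule imaging could reveal.
6. The dye-only proportion of imaged objects will be checked against f. Agreement will count as indirect support for near-complete EV labelling, because unlabelled EVs cannot be seen.

A rise in M will not itself count as success. If the balance and imaging both assign the dye to EVs, we will use EVs as carriers where suitable and otherwise evaluate genetic display on VLPs.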